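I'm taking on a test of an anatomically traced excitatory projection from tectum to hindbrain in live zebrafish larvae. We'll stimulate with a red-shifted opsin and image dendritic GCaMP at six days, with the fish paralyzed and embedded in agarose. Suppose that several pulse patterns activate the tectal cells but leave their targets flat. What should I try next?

Movement would be the usual suspect for losing a small signal, but paralysis and agarose should take care of it.

The targets will still be wired into a complete network, however, and a neuron receiving enough inhibition can show no response to a perfectly good input. More pulse patterns might just yield more blanks, and I'd discard a real route to the hindbrain.

Live flies show this kind of masking. Before calling a connection nonfunctional there, one applies 150-300 µM picrotoxin plus 50 µM CGP54626 for 15 minutes and images the dendrites again. In fish it's only my suspicion, so disinhibition is the next test. I'll have to establish drug access and tolerable doses, and consider glycine receptors, which matter in the hindbrain.

Then I'll repeat the same stimulation on the same dendrites under blockade. Opsin-negative siblings will get identical drugs and light, to reveal the activity released regardless of any connection. Only stimulus-locked responses beyond theirs will count, and I'll record persistent silence as unresolved.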